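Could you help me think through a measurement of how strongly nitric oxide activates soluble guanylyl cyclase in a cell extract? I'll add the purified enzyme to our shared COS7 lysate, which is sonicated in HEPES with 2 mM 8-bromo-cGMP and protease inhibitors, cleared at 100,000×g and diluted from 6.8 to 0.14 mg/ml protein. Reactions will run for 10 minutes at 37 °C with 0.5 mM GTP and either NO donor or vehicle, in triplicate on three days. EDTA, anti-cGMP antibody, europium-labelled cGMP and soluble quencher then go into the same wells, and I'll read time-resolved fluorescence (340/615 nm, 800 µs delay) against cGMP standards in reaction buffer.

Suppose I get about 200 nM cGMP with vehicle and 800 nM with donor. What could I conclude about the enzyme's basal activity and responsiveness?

You could conclude that the NO donor stimulates cGMP production, but you couldn't take 200 nM as basal production or fourfold as the true activation. The enzyme may be far more responsive than that.

The difficulty is the 8-bromo-cGMP in the lysate. Your roughly 49-fold dilution leaves about 41 µM, some 200 times the apparent vehicle signal. This close analogue stays in the wells during detection, where it can compete with europium-labelled cGMP for the antibody, and your buffer standards lack it. I don't know your antibody's cross-reactivity, but just 0.5% would account for the entire vehicle reading.

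Both conditions share this background, which compresses their ratio. If it contributed 190 nM, for example, the real values would be 10 and 610 nM, or about 60-fold activation, which is quite plausible for this enzyme. The 600 nM difference is more informative, suggesting roughly 60 nM per minute of extra production, provided the analogue behaves as a simple additive background. Repeating on three days would reproduce the same bias.

Ideally, make fresh lysate without 8-bromo-cGMP, or desalt the shared stock before adding enzyme. Run a zero-time blank with EDTA added before GTP, and prepare standards in the same stopped lysate mixture. A blank near 200 nM with your present lysate would show that almost all of the apparent basal activity is background.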